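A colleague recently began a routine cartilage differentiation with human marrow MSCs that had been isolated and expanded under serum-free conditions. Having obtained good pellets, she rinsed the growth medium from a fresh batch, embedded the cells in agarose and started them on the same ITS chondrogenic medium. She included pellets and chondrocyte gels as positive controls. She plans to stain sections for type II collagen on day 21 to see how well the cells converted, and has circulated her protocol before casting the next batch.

Switching completely to the proven pellet medium is standard practice, but it can fail to keep these MSCs alive in agarose. Losses can be evident by day 10, while both her positive controls go on looking healthy. Separation from other cells and lack of attachment may contribute, although this has not been demonstrated.

The essential correction is to retain defined expansion medium at 5% for the whole induction. This supports survival, and chondrogenesis still proceeds. SPE-IV is the product known to work. Any other should be titrated around that level for both viability and differentiation. With the protective factor unidentified, she cannot presume that albumin-containing ITS+ would do.

Her next batch should run as follows.

1. Combine high-glucose DMEM with 5% expansion medium, 10 ng/mL TGF-β3, 50 ng/mL BMP-2, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 1 mM sodium pyruvate and 1% each of ITS and penicillin/streptomycin.
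2. Mix passage-one cells into 2% low-melting agarose at 9 million per mL, and grow the 100 µL disks in 24-well plates.
3. Refeed on days 1, 2 and 3, then two to four days apart up to day 21.
4. About ten days in, image live/dead staining in undigested disks beside unsupplemented ones. This matters because the benefit is of unstated size and has been described by only one group, at a single concentration.
5. At harvest, treat each disk with 500 µL of 100 U/mL agarase at 37°C for one hour. Label with a fixable viability dye and for surface integrin α10, then fix, permeabilize and label procollagen IIB for flow cytometry.
6. Discard dead events, which may be about half and may reflect the release procedure. Score conversion by IIB, since α10 misses some converted cells.

Her planned sections could also mislead her. Collagen II may remain wholly intracellular at three weeks, and a general antibody also detects the nonchondrogenic IIA form.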